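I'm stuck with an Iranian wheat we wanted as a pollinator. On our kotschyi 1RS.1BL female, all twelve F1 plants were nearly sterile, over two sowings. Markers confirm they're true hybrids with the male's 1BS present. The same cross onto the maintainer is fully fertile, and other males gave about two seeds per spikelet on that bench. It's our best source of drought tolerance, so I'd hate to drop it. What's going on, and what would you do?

Don't drop it yet. Your Iranian wheat probably has a working Rf(multi), also called Rfv1, the main kotschyi restorer on 1BS. Non-restoring alleles seem rare, and a nearly sterile F1 can give normally restored backcross plants with the same single dose. The cause is unknown, though genetic background may contribute. Your controls implicate the cytoplasm and argue strongly against hybrid incompatibility or growing conditions, but can't pin the failure on 1BS.

Pollinate the F1s with your 1RS.1BL maintainer and use markers to pick the roughly half carrying 1BS. Bag them beside a well-restored F1, the sterile female and your fertile maintainer cross. About two seeds per spikelet indicates a working restorer. Don't substitute F2 ratios, since pollen lacking the restorer competes poorly. If sterility persists, confirm it with further backcrosses and a second tester before blaming the allele.

You can keep it in three ways:

1. I'd cross it onto other kotschyi females now, since restoration can differ sharply between them. Recovery in the backcross won't fix your original hybrid, so check each intended F1 directly.
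2. If it proves non-restoring, backcross five or six times to make a drought-tolerant A-line, bagging ears each generation. If it stays leaky, bring in 1RS.1BL, allowing for the dough quality penalty. To keep it as pollinator instead, backcross in a proven restorer three or four times, self, select homozygotes, and recheck restoration and drought tolerance.
3. For trial hybrids now, emasculate the maintainer or use a chemical hybridising agent, where permitted.

Start the diagnostic backcross and new testcrosses together, and hold off on either conversion until you have the results.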